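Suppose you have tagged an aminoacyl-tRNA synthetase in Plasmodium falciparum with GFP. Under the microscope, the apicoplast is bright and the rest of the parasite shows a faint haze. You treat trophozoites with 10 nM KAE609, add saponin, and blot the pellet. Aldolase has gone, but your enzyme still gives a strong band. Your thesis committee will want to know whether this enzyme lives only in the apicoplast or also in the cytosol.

Repeat the experiment with 1 µM KAE609 for two hours, beside vehicle and 100 nM, and draw your conclusion from the highest dose. Why so much? Aldolase escapes easily. Another cytosolic enzyme can linger at 100 nM, looking organellar, yet leave completely at 1 µM, where apicoplast fluorescence can persist. Your dose may be a hundredfold too low.

Take synchronized trophozoites, 30–34 hours old, in normal-sodium medium, and a saponin lot that releases aldolase only after drug treatment. Add saponin to 0.05% with the drug still present, wash twice in PBS, dissolve in 2% SDS, and load equal parasite equivalents. If you see aldolase, check stage and saponin before adding more drug.

Now divide your enzyme's signal by that of the membrane protein EXP2, and divide again by the same ratio for vehicle. That is retention. If it is still dropping, add doses to find a plateau. Confirm, too, that a soluble apicoplast marker stays put. The dose advice rests on one enzyme's isoforms, so ideally show that your synthetase washes out entirely when it lacks its leader.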